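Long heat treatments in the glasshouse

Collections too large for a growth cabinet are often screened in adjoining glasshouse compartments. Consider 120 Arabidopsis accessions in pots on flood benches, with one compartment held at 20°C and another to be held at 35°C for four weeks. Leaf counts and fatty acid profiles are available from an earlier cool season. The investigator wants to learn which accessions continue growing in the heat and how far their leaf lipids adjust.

Heating a compartment also increases the drying power of its air, expressed as the vapor pressure deficit:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

Here VPD is in kPa, T is in °C and RH is percent relative humidity. At 50% RH, the deficit is about 1.2 kPa at 20°C but 2.8 kPa at 35°C. Flood benches keep the soil wet, yet small root systems may be unable to meet that demand. Plants then stall or die, and their apparent heat limit can be several degrees too low. In humid air, Arabidopsis can grow vegetatively up to about 36°C.

The central requirement for weeks above about 32°C is therefore an RH of at least 80%. Before sowing, log conditions at bench level with the compartment hot, including sunny periods when the vents open. Add humidification or vented covers as needed, and verify the temperature again, since covers trap solar heat. At 35°C and 80%, the deficit is about 1.1 kPa, which the cool compartment matches at a little over 50%.

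Raise the seedlings for seven days at 17°C, for which continuous light of 120–150 µmol m⁻² s⁻¹ is suitable. Divide them between equally lit compartments, sustain the humidity day and night, and count leaves regularly. Retest any failing accession at different humidities at 35°C before classing it as sensitive. Collect seed from the cool side, because seed production requires temperatures below about 34°C.

Harvest expanded rosette leaves at 25–30 days, which allows time for the slower lipid changes. Quantify fatty acid methyl esters by gas chromatography and compare double bond indices, calculated as Σ(mol% × number of double bonds)/100.

The 80% guideline has a narrow basis, and water stress is its inferred explanation. Each facility should run a small pilot and report humidity beside every temperature limit.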